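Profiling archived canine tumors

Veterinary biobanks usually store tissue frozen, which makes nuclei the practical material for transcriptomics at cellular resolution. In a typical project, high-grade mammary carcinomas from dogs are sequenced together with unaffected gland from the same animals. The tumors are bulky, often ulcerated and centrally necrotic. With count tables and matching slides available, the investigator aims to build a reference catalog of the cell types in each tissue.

The two tissues need different treatment. Unaffected gland can take the familiar 5% cap on mitochondrial counts. In carcinoma, cells already dying in the dog may exceed it even when their RNA is good, so that cap risks omitting much of the neoplastic population from the catalog.

Confirm that the canine annotation identifies the mitochondrial genes, then divide their UMIs by each barcode's total. Once background RNA, doublets and sparse barcodes have been dealt with, admit tumor nuclei up to a fraction of about 0.5. Regress this fraction out during SCTransform and cluster. Any cluster still dominated by high values should be reclustered alone and searched for epithelial, stromal and immune markers, cell-cycle activity and copy-number changes.

Such nuclei earn a catalog entry through clear identity and corroboration on the slides, particularly cleaved caspase-3 staining, which homogenization cannot produce. Featureless clusters with few genes do not, nor do those that track poor preparations.

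This approach comes from sparse experience with human thyroid cancer. In dogs, verify it by staining and by comparing catalogs made under both caps.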